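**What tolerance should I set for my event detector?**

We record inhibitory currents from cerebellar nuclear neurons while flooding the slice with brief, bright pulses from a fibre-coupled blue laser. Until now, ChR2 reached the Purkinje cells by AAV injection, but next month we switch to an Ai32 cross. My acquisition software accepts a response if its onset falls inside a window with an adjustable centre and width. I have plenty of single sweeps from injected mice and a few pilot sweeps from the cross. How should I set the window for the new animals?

**Best answer**

Most people would first move the window later and widen it in proportion, reasoning that a slower response must be a sloppier one. Moving it is sensible, but widening it probably just admits more spontaneous events.

A reporter allele can delay the response, presumably because axons with less ChR2 take longer to reach threshold. Under a strong flash, however, they can take nearly the same extra time on every trial. For latency L and a fixed delay c, SD(L + c) = SD(L). Expect a later centre and about the same width.

1. Keep stimulation identical across groups. A reasonable starting point is a 1 ms pulse at about 5 mW/mm² every 30 seconds, at 32–34°C. Block ionotropic glutamate and GABA-B receptors, and make sure the beam covers the whole field.
2. Turn the window off for the pilot analysis, since it would trim the variation you need to measure.
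3. Measure the time from light onset to current onset in every sweep. Averaged traces hide variability.
4. Calculate each cell's mean latency and its standard deviation, which is the jitter. Plot latency against sweep number, because drift inflates jitter.
5. Compare the means between routes, then compare the standard deviations, using Mann–Whitney tests and confidence intervals.
6. Shift the centre by the pilot difference in mean latency. Keep the old width, provided it covers the pilot cells, and store separate settings for each route.

If you see scattered onsets or failures, vary the laser power before widening anything. Improvement with more light suggests marginal stimulation. Persistent scatter should make you consider polysynaptic recruitment.

The evidence for unchanged jitter is thin and comes from a striatal pathway, so let your pilot confirm it in the cerebellum. It may not hold with dim light, sparse inputs or another opsin.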